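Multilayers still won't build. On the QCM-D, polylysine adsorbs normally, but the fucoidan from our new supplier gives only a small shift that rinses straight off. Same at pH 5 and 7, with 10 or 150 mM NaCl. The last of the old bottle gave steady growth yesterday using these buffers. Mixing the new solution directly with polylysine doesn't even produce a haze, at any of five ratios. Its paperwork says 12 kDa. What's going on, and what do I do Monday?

My best bet is that the new material carries too little charge, because it's poorly sulfated or largely something other than fucoidan, such as glucan or mannitol. The old bottle clears your buffers and instrument, and the lack of haze points to weak complexation even without a surface. The 12 kDa doesn't establish identity, since powder containing no fucoidan can still give a plausible molecular weight.

Next likeliest is that it's much smaller than advertised, or mostly salt or filler. Short chains can form soluble complexes and strip off, but a well-sulfated 12 kDa fucoidan should normally give some haze at low salt.

On Monday, run ATR-FTIR on the dry powder as received and compare it with an old spectrum or any scrapings from the old bottle. Look for sulfate near 1210–1260 and 820–850 cm⁻¹, relative to the sugar band around 1030. That band alone proves little, because mannitol absorbs there too. Alternatively, add a dilution series to toluidine blue, with heparin or dextran sulfate as a positive control. Little or no shift toward purple supports low sulfate content. To confirm identity, send some for sulfur and sugar analysis, including fucose, glucose and mannitol per gram of powder.

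If sulfate looks healthy, dialyze some against water at 3.5 kDa, freeze-dry, weigh and retry. Poor recovery suggests fragments or small additives, while restored growth means you've removed the culprit.

If sulfate is weak, stop adjusting buffers and request a replacement with lot-specific sulfate and fucose figures. Dialysis can't rescue a powder that lacks the polymer. Either way, reorder the old product on Monday, ideally the same lot, and screen future bottles with the haze test as well as confirming fucose and sulfate.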